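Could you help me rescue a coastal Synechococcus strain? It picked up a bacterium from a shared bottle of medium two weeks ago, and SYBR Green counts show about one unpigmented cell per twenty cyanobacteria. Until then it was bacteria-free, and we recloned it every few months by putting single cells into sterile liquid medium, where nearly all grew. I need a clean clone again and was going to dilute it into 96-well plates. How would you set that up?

Your dilution plan is the right one. Liquid dilution disappoints when isolated cyanobacteria depend on heterotrophs, and those strains benefit from growing in dried spots on a filter over living helpers. Your strain routinely grew from single cells with no other bacteria present, so a helper layer would only add work.

Make fresh sterile medium, count an exponentially growing culture, and dilute it to 1.5 cyanobacteria per mL. Dispense 200 µL per well into two plates, giving a mean of 0.3 cells per well, and reserve some wells for medium alone. Incubate under your usual conditions.

With full recovery, the fraction of inoculated wells that grow should be 1 − exp(−0.3), or about a quarter. Roughly 86% of those will have started from one cell. If the contaminant disperses independently, only about 1.5% of wells will receive it.

Test several pigmented wells in marine broth and reject any that cloud it within three days. Examine the rest for SYBR-stained cells lacking chlorophyll, repeating after scale-up. A second dilution round will make single-cell origin more certain.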